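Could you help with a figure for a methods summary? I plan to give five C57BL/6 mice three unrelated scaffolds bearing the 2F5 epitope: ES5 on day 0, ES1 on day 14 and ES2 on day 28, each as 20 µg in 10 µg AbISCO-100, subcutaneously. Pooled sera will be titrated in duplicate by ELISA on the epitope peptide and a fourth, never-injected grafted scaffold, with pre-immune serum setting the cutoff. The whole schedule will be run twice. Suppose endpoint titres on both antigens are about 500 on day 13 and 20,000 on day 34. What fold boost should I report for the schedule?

The straightforward figure is 20,000 divided by 500, a 40-fold rise. Because you see it on both the peptide and a scaffold the mice never received, it reflects antibodies to the shared epitope, and responses to the carriers won't explain it.

What could undermine the word "boost" is that day 13 may precede the peak of the primary response, so titres might have risen without further injections. For that to explain the result, one dose would have to produce nearly the whole 40-fold increase between weeks two and five. After a single injection of soluble protein in a saponin adjuvant, IgG is usually well under way by two weeks, and I would expect roughly a few-fold further rise as it levels off. A 40-fold rise is much more in keeping with recall, especially as day 34 falls six days after the last injection, when antibody from recalled cells is appearing. Any continued primary response is also part of what the schedule delivers, so it doesn't alter the figure you are asking for. You would need a prime-only group only if you wanted to apportion the rise between the first dose and the later ones.

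Calculate the ratio separately for each antigen in each run, and give the two runs' values or their geometric mean. Endpoint titres are only good to about one dilution step, and duplicate wells of pooled serum don't measure variation between mice, so round the number.

The 40-fold figure holds, and you could write: "Epitope-specific endpoint titres in pooled sera rose approximately 40-fold, from about 500 after priming (day 13) to about 20,000 after the second heterologous boost (day 34), in two independent experiments with five mice each."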